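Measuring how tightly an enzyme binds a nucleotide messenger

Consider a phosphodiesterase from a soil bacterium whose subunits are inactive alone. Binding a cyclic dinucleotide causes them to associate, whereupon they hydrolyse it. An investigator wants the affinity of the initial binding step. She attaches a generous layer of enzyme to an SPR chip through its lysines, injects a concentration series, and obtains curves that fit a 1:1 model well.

A good fit cannot distinguish intact ligand leaving from products leaving. Where immobilised subunits are close enough to assemble, hydrolysis can therefore weaken apparent binding by an order of magnitude or more, although assembly might be expected to strengthen it.

The remedy is to prepare about six surfaces from serial twofold protein dilutions and plot KD against immobilised response. The plateau at low density estimates intrinsic affinity. Because the effect's generality is untested, a non-hydrolysable analogue is run on every surface. Its KD should be independent of density and close to that plateau.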